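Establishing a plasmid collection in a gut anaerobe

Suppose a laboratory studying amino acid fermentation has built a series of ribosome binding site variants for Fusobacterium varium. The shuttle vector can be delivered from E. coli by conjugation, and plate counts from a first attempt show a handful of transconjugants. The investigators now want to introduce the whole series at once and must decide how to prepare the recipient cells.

Heat shock is the familiar choice, but useful stresses are organism-specific. In the related F. animalis, ethanol can improve transfer roughly fourfold, while 42°C may achieve nothing. Because support is limited, test locally. Give replicate recipient portions 15 minutes in 12% ethanol, 15 minutes at 42°C, or no treatment, and wash before mating. Compare survival, frequency and total colonies, favoring the greatest yield. For a 95% chance of recovering k equally represented variants, divide k × ln(20k) by that condition's frequency to obtain the recipients needed, which may be billions.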